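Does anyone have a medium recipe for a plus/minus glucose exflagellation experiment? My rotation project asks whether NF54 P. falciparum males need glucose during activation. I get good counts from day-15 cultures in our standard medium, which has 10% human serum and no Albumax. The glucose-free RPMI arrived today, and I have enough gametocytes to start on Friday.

Use 20 µL human serum in 20 mL buffered glucose-free RPMI, which makes 0.1%. Split it and dissolve 20 mg glucose in one 10 mL half.

The serum amount matters most. Your standard 10% brings along around 500 µM glucose, enough to make the sugar look dispensable. With no serum, your plus tube becomes hit-or-miss between experiments. A 0.1% supplement should keep that tube at full strength while leaving just 5 µM in the minus tube, where half-maximal activity would take about 100 µM.

Use each medium for three fast, equally long washes at 37°C, then again for room-temperature activation with 100 µM xanthurenic acid. Read at 20 minutes, counting moving centres rather than rounded cells, and compare with an aliquot of that culture in your standard medium.

This recipe has not been widely validated, and your serum may differ. Run serum dilutions from 10% to zero, plus and minus glucose, on at least three separate cultures. You want plus tubes that always match the standard and minus tubes with no centres.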